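Until you have waited long enough, slowness and inability look alike. Consider rats learning to press a lever for nicotine. Some take plenty but favour the drug lever only later, when doses cost more presses, possibly because careless pressing pays at first. Drop them when the quick learners qualify, and you undercount the learners. Any cutoff fitted to fast performers carries that risk.

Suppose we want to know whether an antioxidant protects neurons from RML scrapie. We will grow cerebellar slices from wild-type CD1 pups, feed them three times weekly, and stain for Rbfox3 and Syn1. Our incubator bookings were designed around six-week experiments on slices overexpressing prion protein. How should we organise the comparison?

Those bookings reflect a fast system, and a slower one judged by them will seem unresponsive. The overexpressors are our quick rats, and wild-type tissue is the late learner. Even at twelve weeks, we would find nothing to rescue and might discard a useful drug.

These slices keep roughly the living mouse's timetable. Prion load levels off near day 77, but expect detectable neuronal and synaptic loss only from about day 140. Good cultures last 24 weeks, so harvest on days 140 and 168, making the latter primary. Judge protection only if untreated infected slices have lost signal against age-matched mocks.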